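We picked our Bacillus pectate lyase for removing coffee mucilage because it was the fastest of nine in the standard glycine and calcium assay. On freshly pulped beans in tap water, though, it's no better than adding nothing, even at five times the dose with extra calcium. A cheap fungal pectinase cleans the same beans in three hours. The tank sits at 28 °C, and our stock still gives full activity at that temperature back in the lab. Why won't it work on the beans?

The likeliest reason is that the beans are too acidic for it. The glycine assay is usually run at pH 9 to 10, so your screen favoured whichever enzyme suited that buffer, whereas fresh mucilage is around pH 5 to 6 and falls towards 4 as it ferments. Most Bacillus pectate lyases have almost no activity there, so extra enzyme or calcium won't help. Fungal pectinases work best in just that range.

The substrate is probably working against you too. Your assay presumably uses polygalacturonate, while coffee mucilage pectin is substantially methyl esterified, which many pectate lyases handle poorly. Commercial fungal products usually combine pectin lyase, methylesterase and polygalacturonase, so they cope with both forms. Inhibition by bean polyphenols is a more distant third possibility.

To separate these, measure the pH of the tank slurry, then set up jars of about 100 g of beans at 28 °C. Leave one pair as they are and hold another at pH 8.5 to 9 with 50 to 100 mM glycine and 1 mM calcium chloride, readjusting as the beans acidify it. Add your enzyme to one jar of each pair, since alkali alone loosens mucilage, and include the fungal product in tap water as a positive control. Rinse and rub a few beans hourly, looking for the clean, gritty feel.

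If your enzyme works at the higher pH, acidity was the main barrier. If it still fails, compare it on polygalacturonate and high-ester citrus pectin in your usual assay. A large drop on pectin points to esterification, which a methylesterase pretreatment should relieve. If it handles both, add some clarified, pH-adjusted tank liquid to check for inhibition.

For production, I would use the fungal pectinase, since keeping a tank alkaline costs money and could affect flavour. If you want your own enzyme, rescreen all nine on real beans in tap water, as one that was slow in glycine may rank higher at the tank's pH. They may all need alkali, though, so add some acidic fungal pectin lyases or endopolygalacturonases. Leave out the extra calcium, which can firm up pectin.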